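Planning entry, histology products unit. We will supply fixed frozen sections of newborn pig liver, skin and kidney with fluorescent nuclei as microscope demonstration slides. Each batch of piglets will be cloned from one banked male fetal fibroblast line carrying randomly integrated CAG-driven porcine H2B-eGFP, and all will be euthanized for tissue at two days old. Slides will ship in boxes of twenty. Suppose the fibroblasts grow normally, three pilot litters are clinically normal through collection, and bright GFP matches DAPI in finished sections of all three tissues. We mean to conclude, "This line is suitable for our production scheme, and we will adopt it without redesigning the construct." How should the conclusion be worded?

The claim concerns a defined production scheme, so the test is whether production asks anything of the line that the pilot did not. The main biological concern is that strong, ubiquitous expression of a tagged histone, or disruption of a gene at the insertion site, could harm the animals. Such harm might emerge only during growth or breeding. Every piglet here, however, is collected at two days old, and three litters have been clinically normal over that entire period. Later health has no bearing on the product.

Random integration also raises the possibility of segregating copies and silencing over generations. Neither applies in the usual way, because each batch returns to the same banked fibroblasts and nothing passes through the germ line. Reprogramming during nuclear transfer can still vary expression among clones, but the three litters have already sampled that process and given bright nuclei. Normal fibroblast growth likewise gives no reason to expect difficulty supplying donor cells.

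The remaining concerns belong to the slides. CAG activity can differ among tissues, fixation can weaken GFP, and liver and kidney have appreciable autofluorescence. The evidence, though, comes from finished sections of all three tissues, so it includes any processing losses. Agreement with DAPI shows that the signal is nuclear and argues against both diffuse background and substantial silent patches. Subtle effects on chromatin could matter in a physiological experiment, but would not impair a demonstration of fluorescent nuclei. A redesigned construct would therefore require more animals without correcting any relevant defect.

The conclusion can stand as written, with high confidence: "This line is suitable for our production scheme, and we will adopt it without redesigning the construct."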